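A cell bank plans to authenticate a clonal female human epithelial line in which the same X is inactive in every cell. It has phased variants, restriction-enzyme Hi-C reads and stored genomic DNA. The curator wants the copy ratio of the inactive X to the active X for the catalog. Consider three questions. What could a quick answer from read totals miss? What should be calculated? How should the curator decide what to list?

**1.** A quick total could suggest an extra inactive X that isn't there. Intrachromosomal pairs inflate that chromosome by roughly 10–20% in DNase Hi-C of hybrid mouse fibroblasts, and these human libraries might behave similarly.

**2.** Divide the inactive-to-active X count ratio by the autosomal haplotype ratio. Do this once with all pairs and once with interchromosomal pairs alone, which needs no new sequencing.

**3.** Compare both with the stored DNA's allelic ratio. List the interchromosomal value if it matches, use the DNA value otherwise, and karyotype before recording a gain.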